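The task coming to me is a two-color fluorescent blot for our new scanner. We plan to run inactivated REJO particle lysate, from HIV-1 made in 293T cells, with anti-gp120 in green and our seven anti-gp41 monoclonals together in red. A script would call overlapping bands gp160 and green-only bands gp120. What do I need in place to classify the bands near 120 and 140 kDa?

The script assumes that any gp160 will turn red, and I can't take that for granted. On ordinary blots of REJO from 293T cells, the seven-antibody cocktail leaves both bands blank despite intense free gp41. Yet 2F5, which recognizes gp41 near the membrane, stains the upper band weakly. That band probably holds some uncleaved precursor, and my overlay could paint it pure green.

The main addition is therefore a sister blot with 2F5 at 2 µg/ml. I'll inspect its signal in grayscale, since a faint band could vanish under bright green in a merged image.

Because the detection setup is new, I also want Env-free particles and a known gp160 lane on both blots. I'll adjust the gp160 until its anti-gp120 signal equals that of the upper band. Similar, specific 2F5 staining of the two would back the precursor reading. A lack of red in my sample would argue the other way only if the cocktail turns that standard red.

I'll remove the green-only rule and assign the bands from these comparisons.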